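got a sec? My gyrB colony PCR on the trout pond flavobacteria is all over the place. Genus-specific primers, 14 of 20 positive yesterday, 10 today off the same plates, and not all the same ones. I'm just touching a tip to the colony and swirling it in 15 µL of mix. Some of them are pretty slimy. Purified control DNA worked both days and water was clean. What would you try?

Most likely you're adding variable amounts of cells and slime, which inhibits the PCR. I'd switch to a diluted boiled lysate.

1. Suspend a pinhead of young growth in 100 µL of water. For slimy colonies, spin down and resuspend in fresh water first.
2. Heat at 95°C for 10 minutes, then spin for 2 minutes.
3. Use 1 µL of supernatant per reaction, both neat and diluted 1:10, starting with a few colonies that changed result.

If the dilution works better, it's inhibition. If both fail, spike in your control DNA. No band means inhibition persists, while a band suggests poor lysis or a true negative. Column purify any stubborn ones, and check that universal 16S primers amplify before calling an isolate negative.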